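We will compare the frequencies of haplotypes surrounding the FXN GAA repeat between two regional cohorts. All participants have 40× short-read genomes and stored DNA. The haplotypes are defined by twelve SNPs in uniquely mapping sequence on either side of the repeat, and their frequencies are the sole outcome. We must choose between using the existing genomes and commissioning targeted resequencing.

Short reads genotype well-mapped SNPs reliably at this depth. Their weakness at FXN concerns the Alu-embedded repeat itself, where longer normal alleles can be miscounted or missed, so precise length comparisons call for long-read amplicons. Our outcome depends entirely on uniquely mapping SNPs, and no repeat length enters it. Resequencing would therefore add cost without addressing any problem in this analysis. We will use the existing genomes, apply standard genotype filters, phase both cohorts together and compare their haplotype frequencies.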